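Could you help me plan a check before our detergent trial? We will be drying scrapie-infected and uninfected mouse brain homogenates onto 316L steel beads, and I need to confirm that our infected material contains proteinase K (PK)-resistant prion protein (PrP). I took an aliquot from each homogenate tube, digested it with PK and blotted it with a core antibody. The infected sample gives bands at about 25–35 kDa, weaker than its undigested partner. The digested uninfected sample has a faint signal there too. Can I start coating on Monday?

Repeat the digestion first, because this blot does not yet show resistant PrP.

Weaker bands at unchanged positions can represent resistant protein when PrP has been dried onto steel and digested while still attached. Your aliquots went straight from the homogenate tubes into the digest, so the conventional criterion applies. PK should destroy normal PrP and trim the disease-associated form to a core about 6–8 kDa smaller. You have no shift, and normal PrP remains in your control, which points to incomplete digestion.

1. Take fresh aliquots of both homogenates and match their total protein concentrations. Check that the buffer contains no inhibitor of PK, such as PMSF.
2. Split each aliquot into a portion that receives PK and one that receives buffer alone.
3. Using fresh enzyme, start at 25 µg/mL for 30 minutes at 37°C.
4. Add reducing sample buffer and heat at 95°C for 10 minutes. Continue to treat the samples as infectious.
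5. Load equal tissue equivalents, with each digest beside its undigested partner, and probe with your core antibody.
6. Confirm that both undigested samples show clear PrP and that the digested uninfected sample is blank. If it still has signal, titrate PK upward, treating both homogenates alike.
7. Accept the infected stock if its surviving bands have moved from roughly 25–35 kDa to roughly 19–30 kDa.

If the infected sample also goes blank once the control clears, you have not demonstrated resistant PrP at that loading. Load more material or check another stock. If you see the shifted core beside a clean control, go ahead with coating, and keep some of each homogenate as digestion controls for the trial.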